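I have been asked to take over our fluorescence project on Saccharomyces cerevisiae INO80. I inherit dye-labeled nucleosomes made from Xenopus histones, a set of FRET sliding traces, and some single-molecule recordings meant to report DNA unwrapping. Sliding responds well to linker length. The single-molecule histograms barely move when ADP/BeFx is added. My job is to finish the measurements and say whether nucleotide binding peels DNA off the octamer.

My first impulse is to record more molecules, but that would only describe this substrate more precisely. Yeast INO80 is dozens of times slower on frog histones, probably because they favor its ground state. FRET cannot report a state the complex seldom enters. The linker response is no comfort, as it survives the mismatch.

So the essential job is to rebuild the nucleosomes with yeast H2A, H2B and H3. I can leave the frog H4, which affects rates by twofold or less and spares me a difficult purification.

Next I will compare old and new substrates with identical DNA and dye positions, using 40 nM enzyme and 10 nM nucleosomes for saturating, single-turnover conditions. I will convert the signal to fraction remodeled and fit y = p + (y0 − p)exp(−kt), where y0 is the starting fraction, p the plateau and k the rate constant. At 30°C the yeast reaction could finish while I am still mixing, so both will run at 10°C. Dropping ATP from 1 mM to about 80 µM is my alternative.

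If the rates differ, I will swap H2A–H2B and H3 separately and see whether their fold effects multiply to the total. I expect roughly sevenfold from each, so changing only the dimers would not be enough.

Then I will repeat the recordings with and without analog on the matched substrate. Any supporting cryo-EM gets that substrate too. There I would classify pooled particles, trace them to their conditions, and compare nucleotide occupancy, lobe closure, unwrapping and Arp8 module density. Good particles lacking that density stay in because they may be activated, although the link between module mobility and speed is only correlative.

For now, all I can write is that we detect no change on Xenopus nucleosomes.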